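Someone feeding mosquitoes meals made with heat-treated plasma might decide that their resident Wolbachia bacteria ignore blood. Yet unheated meals raise the bacterium's transcript levels. The conventional heating disables some blood components while leaving a perfectly acceptable meal.

Someone using frozen parasite spores might equally decide that a nematode species cannot be infected, although fresh spores succeed. Storage probably weakens the spores, but a highly susceptible control worm hides this. In both cases, standard temperature handling takes away something that the obvious check cannot see.

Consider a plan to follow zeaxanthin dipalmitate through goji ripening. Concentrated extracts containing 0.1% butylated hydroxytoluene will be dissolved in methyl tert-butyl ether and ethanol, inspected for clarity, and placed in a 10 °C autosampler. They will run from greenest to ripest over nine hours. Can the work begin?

Here the standard handling is refrigeration, and clarity at the bench gives the same false assurance as the control worm. At 10 °C, about a tenth of the diester signal can vanish every hour, probably through slow crystallization. The ripest extracts wait longest, so accumulation would be understated and might appear to reverse.

The tray must first be reset to 20 °C, at which the signal is stable for a batch of this length. The ether does not make chilling safe, and neither does the antioxidant, which should be kept for controlling oxidation. Run a fully ripe extract hourly for nine hours, and begin the series once its diester area shows no trend.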